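A hasty reader calls a topoisomerase variant drug-sensitive because the usual dose produces half-maximal DNA breakage. That midpoint refers to the variant's own maximum, however, which may have collapsed. The enzyme can be resistant, with hardly any breaks trapped.

Likewise, degrading an abundant protein can increase both the display of its tightly binding fragment on cells and the total of the molecule presenting it, probably because fragment supply is limiting. Dividing one by the other masks the gain. In each case, signal and standard move together.

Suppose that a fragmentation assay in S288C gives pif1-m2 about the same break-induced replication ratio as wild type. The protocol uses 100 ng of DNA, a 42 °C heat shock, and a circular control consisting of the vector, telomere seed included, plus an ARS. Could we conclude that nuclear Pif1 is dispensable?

This conclusion rests on a quotient alone, and a quotient stays level when both its terms fall. Linear-vector colonies correspond to the signal and circle colonies to the shifting standard, so a real repair defect could be cancelled out.

The conclusion is unsafe. Seed-bearing circles need no repair, yet can give few or no pif1-m2 transformants, probably because of the repeats. Proceed as follows.

1. Inspect the raw control counts for each genotype.
2. Repeat with an added seed-free CEN/ARS control bearing the same marker. Failure of only the seed-bearing circle, only in the mutant, suggests incompatibility and says nothing about repair.
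3. Divide linear-vector colonies by seed-free colonies, correcting for the fractions plated.
4. Measure wild type the same way over at least three experiments, leaving out earlier ratios, because the new control shifts the values.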